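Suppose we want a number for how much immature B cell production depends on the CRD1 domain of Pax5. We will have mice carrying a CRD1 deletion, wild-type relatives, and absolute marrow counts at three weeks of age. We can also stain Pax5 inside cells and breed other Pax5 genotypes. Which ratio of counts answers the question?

Let the count be C(form, level). Ideally we would calculate C(deleted, 1)/C(intact, 1), with wild-type protein set to 1.

Homozygous CRD1 deletion raises pro-B cell Pax5 two- to threefold. The usual ratio is therefore C(deleted, 2 to 3)/C(intact, 1), in which both variables change. If extra protein partly compensates, as seems likely, this understates the loss.

To lower the level, replace one allele with a null. Protein then moves toward normal and the defect grows. Cross Δ/+ with +/− to obtain Δ/−, +/− and +/+, each in a quarter of pups, and intercross Δ/+ for Δ/Δ.

Count all four together. In stage-matched cells stained for a retained region, calculate level = (signal − background)/(wild-type signal − background), taking background from non-expressing cells.

The second ratio is imperfect too, as one copy may fall short when Pax5 first comes on. The +/− count tests copy loss only for intact protein.

Thus, report two ratios, Δ/Δ to +/+ and Δ/− to +/+, each with its protein level, and base firm conclusions on what both support.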